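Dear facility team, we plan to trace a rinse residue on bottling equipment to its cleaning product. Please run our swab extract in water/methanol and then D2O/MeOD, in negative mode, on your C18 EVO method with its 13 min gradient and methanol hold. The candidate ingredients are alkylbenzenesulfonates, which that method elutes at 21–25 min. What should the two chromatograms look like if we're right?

They may look surprisingly different. You will be comparing eluents in the isocratic part of a run, where retention can change greatly even though gradient peaks barely move. The gradient probably disguises solvent differences, but the explanation remains open. An overlay could thus show your residue apparently vanishing, and lead you to clear the right product.

Surfactants like these, with a polar head on a long apolar tail, can elute up to roughly 10 min earlier in D2O/MeOD. Expect a tight group of sharper, possibly taller peaks at about 12–16 min. Their anion masses should be unchanged, because ionisation removes the only exchangeable hydrogen. We'll acquire from 11 min to past 25 min and include a standard in both eluents. Please pair peaks over that entire range, using masses, fragments and the joint movement of homologues.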